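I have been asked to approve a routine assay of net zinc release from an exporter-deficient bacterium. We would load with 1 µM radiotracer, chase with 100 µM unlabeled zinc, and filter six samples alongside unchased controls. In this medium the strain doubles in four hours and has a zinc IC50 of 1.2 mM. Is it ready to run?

All the chased cells meet a substance that their transporters handle, and a measuring reagent with that access can alter the rate being measured. It needs to be present at a disturbing dose, however.

A zinc chase becomes suspect as it nears the concentration that halves growth. A chase at that concentration can give roughly 40% less tracer efflux than one a tenth as strong, probably because incoming zinc inhibits cells or dilutes their label.

So I compare the chase with this strain's own tolerance. Ours is a twelfth of its IC50, around the recommended tenth, and still a hundredfold above the tracer. I will approve 100 µM, fit the exponential decline, and report the net rate as planned.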